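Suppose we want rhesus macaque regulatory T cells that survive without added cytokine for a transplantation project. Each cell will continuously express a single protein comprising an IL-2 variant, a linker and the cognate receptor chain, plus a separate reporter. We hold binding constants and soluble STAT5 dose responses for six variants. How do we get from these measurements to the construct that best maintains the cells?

Approximate signal as S = R × C/(C + K), where R is available receptor, C is ligand concentration and K is the dissociation constant.

In a brief soluble assay, every variant meets the same R, so smaller K wins. Tethering makes C large, pushing occupancy toward one. All fusions would then be equivalent, provided R stayed equal.

However, at steady state R equals production rate divided by the removal rate constant. If tight binding soon after synthesis accelerates removal, the potent ligand gains little occupancy and loses much receptor. Its signal can approach starvation levels while a weak ligand's persists. This mechanism is untested, and the reversal has only narrow support in mice, so no optimal K follows.

We must therefore include attenuated variants and, because linkers alter concentration and geometry, cross each with several linkers. Withdraw cytokine and compare phospho-STAT5 with fed and starved controls at first expression and around day three.

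Survival depends on signal over time, so select on E = f₅/f₁, the reporter-positive fraction on withdrawal day five over that on day one. Confirm high E with Bcl-2 and dye dilution.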